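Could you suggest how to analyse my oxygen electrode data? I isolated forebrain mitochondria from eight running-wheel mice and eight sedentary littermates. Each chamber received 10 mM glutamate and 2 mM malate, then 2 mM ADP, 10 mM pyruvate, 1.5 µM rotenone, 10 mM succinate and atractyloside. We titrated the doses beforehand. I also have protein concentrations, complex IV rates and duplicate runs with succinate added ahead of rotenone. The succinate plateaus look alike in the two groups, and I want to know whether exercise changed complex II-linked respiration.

Compare the ADP-stimulated succinate plateaus directly between groups, because your runs are suitable for that question.

Similar plateaus can mislead when brain mitochondria start on α-ketoglutarate and malate. That mixture can depress the later succinate rate despite rotenone and conceal a difference, probably by favouring oxaloacetate, which inhibits complex II. Your chambers started on glutamate, which removes oxaloacetate through aspartate aminotransferase, and you added no α-ketoglutarate. The ordinary analysis therefore applies, with no correction or new experiment.

1. Take the oxygen consumption rate over a stable interval after succinate and before atractyloside. Choose intervals by the same rule for every trace, and divide by mitochondrial protein.
2. Extract the complex I-linked rate just before rotenone and the non-phosphorylating rate after atractyloside in the same way.
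3. Average any technical replicates within each protocol so that every mouse contributes one value. Estimate the difference between runners and sedentary mice with a confidence interval, allowing for litter.
4. Divide the succinate plateau by the atractyloside rate to obtain the respiratory control ratio. Show it beside the absolute rates, since both rates can shift while their ratio stays steady.
5. Check that the runs with succinate added first lead to the same conclusion, using their plateaus after rotenone.
6. If one group does prove lower, examine specificity. A deficit confined to succinate oxidation should leave complex I-linked and complex IV rates unchanged and raise the ratio of complex I-linked to complex II-linked respiration. A claim about the enzyme itself would need a direct assay.

If the interval is narrow and includes zero, report similar complex II-linked respiration, stating how large a change remains compatible with your data.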